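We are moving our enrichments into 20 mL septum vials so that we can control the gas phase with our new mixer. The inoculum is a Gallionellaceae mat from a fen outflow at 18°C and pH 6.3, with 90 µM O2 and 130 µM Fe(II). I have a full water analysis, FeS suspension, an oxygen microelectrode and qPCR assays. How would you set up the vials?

Most people would cover the floor with FeS, add liquid and set the gas to match field oxygen. But the cells sink with their oxides onto the FeS, where almost no oxygen remains. They need an FeS-free landing shelf, and that is where your field values must hold.

1. Reproduce the fen's Na, K, Mg and Ca, and confirm the conductivity. Include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, set pH and alkalinity with bicarbonate and CO2.
2. Cover each vial's floor with sterile medium containing 0.5% agarose and wait 30 minutes. A 10 mL tube takes 1–2 mL. Scale this and the following tube volumes to give similar depths in your vials.
3. Autoclave equal parts FeS suspension and medium with 1.3% agarose. Prop the vial at 45° and let the equivalent of 0.5–0.8 mL harden on one side. Part of the base must stay uncovered.
4. Add the equivalent of 4 mL of agarose-free medium and leave air above it. Oxygen drops on the way down, so a leaner gas would probably starve the shelf.
5. Follow sterile vials for two weeks, measuring shelf O2 with your electrode and shelf Fe(II) colorimetrically. Aim near 90 and 130 µM respectively, varying liquid depth or plug size. This check is essential because tube dimensions may not translate directly.
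6. Inoculate with 100 µL of mat diluted 10^-4 to 10^-6, and keep the vials dark at 18°C for 14 days.
7. Draw off the shelf deposits and rank them by Gallionellaceae copies over total bacterial 16S copies. This ratio is not a cell fraction.
8. Pass the best culture through three or four dilution series to 10^-7, then test its purity.

Experience with this arrangement comes mostly from one warm spring. Compare your cultures with the fen community by sequencing, since the dominant lineage may not grow.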